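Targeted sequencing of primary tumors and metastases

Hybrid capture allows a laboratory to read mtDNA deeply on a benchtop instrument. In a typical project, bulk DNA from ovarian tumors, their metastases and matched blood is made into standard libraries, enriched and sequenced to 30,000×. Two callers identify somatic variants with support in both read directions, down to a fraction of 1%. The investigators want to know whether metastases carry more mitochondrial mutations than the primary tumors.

Enrichment adds reads without correcting them. Reproducible errors can still clear the caller, strand and blood filters, so an apparent gain of variants at 1–5% could be technical. Make the comparison above 5% first. Then, separately for primaries and metastases, plot substitution classes at 1–2%, 2–3% and 3–5% against those above 5%. Surplus T>G or loss of the usual strand asymmetry warns of false calls, although a capture workflow may have other artifacts of its own. Adopt a lower common threshold only when every added range keeps the expected spectrum in both groups.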